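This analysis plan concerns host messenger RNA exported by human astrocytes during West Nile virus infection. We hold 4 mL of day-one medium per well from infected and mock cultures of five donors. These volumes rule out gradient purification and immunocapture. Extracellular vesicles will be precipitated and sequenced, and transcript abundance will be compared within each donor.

Flavivirus virions precipitate alongside vesicles but tolerate heat less well. Heating exposes their RNA for digestion, whereas heat without enzyme leaves traces. All samples, including mocks, will therefore be clarified (5,000 × g, 1 hour, 4°C), given RNase A (1 U/mL, no detergent), and then held at 56°C for 1 hour. After centrifugation (3,000 × g, 15 minutes, 4°C), supernatants will be precipitated and drained pellets lysed in strong denaturant. Because validation is limited, a pilot under normal containment must first show intact RNA-containing vesicles, no plaques and negative viral RT-PCR.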